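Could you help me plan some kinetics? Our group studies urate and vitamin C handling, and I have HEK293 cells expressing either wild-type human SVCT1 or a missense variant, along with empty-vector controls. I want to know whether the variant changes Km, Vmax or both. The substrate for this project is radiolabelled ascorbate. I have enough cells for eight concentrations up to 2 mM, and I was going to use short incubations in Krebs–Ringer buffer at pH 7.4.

Your substrate is ascorbate, which dissolves easily at 2 mM in neutral buffer, so pH 7.4 is the right choice. SVCT1 kinetics run into a solubility limit when the substrate is urate. In that case, pH 10 buffer lets you reach millimolar concentrations, and five-minute urate uptake is about as fast as at neutral pH, subject to a tracer check. You have no such limit, and the pH profile for urate should not be assumed to hold for ascorbate. Proceed as you intended.

1. Prepare ascorbate fresh and protect it from light, because it oxidises in solution. Use 10, 25, 50, 100, 250, 500, 1,000 and 2,000 µM, with a fixed amount of label.
2. Match sodium across the solutions and confirm that each is at pH 7.4, especially if you start from ascorbic acid.
3. Run time courses at the lowest and highest concentrations. Choose an incubation that is linear for both constructs.
4. Assay wild-type, variant and empty-vector cells side by side. Stop with ice-cold washes, lyse the cells, and measure radioactivity and protein. Count a sample of each medium too.
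5. Obtain clearance by dividing cellular counts per milligram per minute by medium counts per microlitre. Subtract the empty-vector value at each concentration.
6. Multiply net clearance by the micromolar concentration to get pmol per milligram per minute.
7. Fit v = Vmax × S/(Km + S) for each construct, and estimate confidence intervals from independent transfections. If the variant's Km approaches your top concentration, extend the series at the same pH.
8. Measure surface expression before interpreting a change in Vmax, since fewer transporters and slower transporters both lower it.

You can then compare the constants directly as values for ascorbate at physiological pH.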